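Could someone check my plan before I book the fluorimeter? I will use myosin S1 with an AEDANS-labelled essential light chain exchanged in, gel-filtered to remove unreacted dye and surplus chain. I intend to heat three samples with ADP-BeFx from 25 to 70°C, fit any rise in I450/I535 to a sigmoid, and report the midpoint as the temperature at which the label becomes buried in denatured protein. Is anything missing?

Best answer: Stray dye is the standard objection, and your gel filtration answers it.

However, you are naming an event from a colour change in something that can fall apart. A detached subunit gives its probe a new environment, which may look every bit as buried as the inside of an aggregate.

On the limited evidence available, this light chain emits near 486 nm alone, against 491 nm on the heavy chain. Your ratio can therefore rise simply because the chain leaves, and you would have three good fits with the wrong caption.

The blue step most likely reports release as the regulatory domain melts, so add the free labelled chain to your booking. Compare its unheated spectrum with that of your S1, exciting at 365 nm, and then heat it at the same rate. It should start bluer and show no step. Also repeat the S1 run with an equal mass of αB-crystallin, which delays aggregation. If the free chain behaves as expected and the S1 midpoint stays put, report probable light-chain dissociation.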